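A hasty reader takes a narrow bootstrap interval to mean that a lineage's age is settled. Yet every resampled tree inherits the same sequence alignment and filtering. With only one distant fossil for calibration, reprocessing the sequences can move the age far outside that interval.

Likewise, reinjecting one PCR product can make peaks in a profile of long DNA repeats look secure. A fresh reaction shifts them, possibly because few long templates amplify. In both cases, the repetition begins after an important source of variation has been fixed.

**Exercise**

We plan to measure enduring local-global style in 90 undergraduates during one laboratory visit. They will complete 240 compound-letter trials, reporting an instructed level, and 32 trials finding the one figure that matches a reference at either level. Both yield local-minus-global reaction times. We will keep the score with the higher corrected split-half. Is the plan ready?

**Solution**

The visit corresponds to the single alignment or reaction, and splitting trials corresponds to resampling or reinjecting. A temporary state probably influences both halves, so their agreement can flatter a score. Expect this rule to select the letters and discard the better trait measure.

The analogies cannot tell us which score lasts. That is a fact about these tasks: directed bias has split-halves around 0.7 or higher but retests at 0.3-0.4, whereas matching reaction time, on limited evidence, can retest near 0.7. Matching's split-half also rests on at most eight trials per median, making it too uncertain to be a ceiling, even after correction.

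Revise the plan. Provisionally prefer matching, interleave 32 free-choice trials, and repeat both tasks a week later. Choose on retest correlations, bootstrapping participants for intervals.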